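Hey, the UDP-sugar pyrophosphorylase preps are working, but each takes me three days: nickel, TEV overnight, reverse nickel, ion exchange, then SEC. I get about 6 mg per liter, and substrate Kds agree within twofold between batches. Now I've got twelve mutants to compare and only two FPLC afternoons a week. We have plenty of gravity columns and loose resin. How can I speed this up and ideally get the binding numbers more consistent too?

I'd drop TEV, reverse nickel and ion exchange, and run tagged proteins in parallel by gravity. First check the shortcut on wild type: if its Kd matches your fully purified material and it looks clean by gel and analytical SEC, use it for everything.

- Grow 250 to 500 mL per mutant, which should give at least 1.5 to 3 mg if they express like wild type. Use a liter for ITC. Autoinduction saves tending cultures, and pellets can wait in the freezer.

- Purify six mutants plus wild type per round. Lyse with nuclease, bind each to 0.5 mL nickel resin, wash with 20 to 30 column volumes of 20 to 30 mM imidazole in 500 mM NaCl, and elute with 250 mM imidazole. Use fresh resin for each, since wild-type carryover can make a dead mutant look active.

- Desalt on gravity columns into one large batch of assay buffer, spin, and flash-freeze single-use aliquots. Each round should take a day from pellets.

- Save the FPLC for analytical SEC, especially on mutants with surprising Kds, since aggregation can look like weak binding.

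If the tag matters, add His-tagged TEV during overnight dialysis and do reverse nickel by gravity, making it two days per round. If nickel alone is too dirty, try cobalt or a stepped gravity ion exchange. Contaminating phosphatases can degrade substrates, so check that yours survives an assay-length incubation.

Twofold between batches is already respectable. To see where it comes from, measure two existing batches side by side. If they agree, the variation is mostly in the assay. Either way, use one aliquoted substrate stock quantified by absorbance (about 10,000 M⁻¹ cm⁻¹ at 262 nm for uridine nucleotides), and fix temperature and free Mg2+, which strongly affects nucleotide binding. Check A260/A280 for carried-over nucleotide, and use a quadratic fit if protein concentration approaches the Kd.

Report each mutant relative to wild type measured that day, and confirm any change under about threefold with an independent prep.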